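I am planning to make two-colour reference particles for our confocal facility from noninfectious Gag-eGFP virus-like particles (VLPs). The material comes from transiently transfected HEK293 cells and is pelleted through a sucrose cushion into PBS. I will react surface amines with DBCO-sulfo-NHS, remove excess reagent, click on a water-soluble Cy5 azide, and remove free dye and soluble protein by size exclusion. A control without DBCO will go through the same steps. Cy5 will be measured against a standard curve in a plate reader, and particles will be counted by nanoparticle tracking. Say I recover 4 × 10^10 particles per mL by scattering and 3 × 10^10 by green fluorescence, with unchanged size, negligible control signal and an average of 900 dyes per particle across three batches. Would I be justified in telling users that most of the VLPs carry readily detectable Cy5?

Nine hundred Cy5 molecules on one particle should be easy to see by confocal microscopy, even with some quenching. The negligible signal without DBCO rules out much free dye or dye simply sticking to membranes, and the unchanged size argues against extensive aggregation. I would accept that you have reproducibly attached Cy5 to something large enough to elute with the particles.

Your claim, though, concerns how that dye is shared out, and the plate reader gives only a total. The sulfonated NHS ester reacts with accessible amines on anything in the pellet. Gag lies inside the envelope, so a VLP offers mainly whatever host proteins and amino lipids it acquired on budding. Extracellular vesicles and protein aggregates can also cross a sucrose cushion, and may offer many more amines. If you transfected with polyethylenimine, residual complexes would be especially reactive. All of these could accompany the VLPs through size exclusion, and all would be blank in your control, because their labelling also requires DBCO.

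Is there enough other material to matter? Your counts leave about a quarter of the particles without detectable green fluorescence. Some may be dim VLPs, but if that quarter averaged 3,600 dyes each, it would account for the entire signal with none on the green particles. That extreme is unlikely, yet a few thousand dyes on a large, protein-rich vesicle or aggregate is physically reasonable, and material too small to track could contribute further signal. A bright minority could therefore coexist with many VLPs too faint to use. Three batches made the same way would reproduce that imbalance along with the average.

The VLPs may well be adequately labelled, but these numbers would not yet justify telling users so. Put a sparse layer from each batch on coverslips and image it at ordinary facility settings. Select several hundred spots using the green channel alone, then measure Cy5 at each, setting the detection threshold from your no-DBCO particles. Report the percentage of green particles that pass, and say "most" only if it is comfortably above half.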